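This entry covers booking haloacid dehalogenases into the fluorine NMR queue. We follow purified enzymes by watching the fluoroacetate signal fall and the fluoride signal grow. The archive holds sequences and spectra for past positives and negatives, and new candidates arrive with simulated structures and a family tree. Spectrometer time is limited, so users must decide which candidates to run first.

Defluorination in this family depends partly on residues beyond the active site, particularly near the C-terminus.

1. Retain candidates regardless of simulated pocket tightness or clade, because neither separates positives from negatives.
2. Align archived and new sequences without trimming their ends, which carry useful information.
3. Fit a random forest to the NMR outcomes using one-hot encoded variable columns, so distant positions can contribute.
4. Validate on excluded sequence clusters, because close relatives inflate accuracy.
5. Queue varied high scorers and a few low ones, since the ranking has had little prospective testing and your spectra will check it.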